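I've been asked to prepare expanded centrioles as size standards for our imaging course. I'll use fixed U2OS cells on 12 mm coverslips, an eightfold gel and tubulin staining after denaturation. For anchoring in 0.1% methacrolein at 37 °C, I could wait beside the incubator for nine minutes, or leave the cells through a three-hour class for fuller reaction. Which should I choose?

The second option treats more reaction as better reaction. But once the intended chemistry is done, further exposure can favour unwanted changes. Reducing a nanobody to free one coupling site is like that: overdo it and an internal bond probably opens too, giving less of the singly coupled protein.

Here the unwanted change is probably overfixation, and it leaves centrioles less expanded than their gel. Students would divide a fivefold enlargement by eight and get sizes nearly 40% low.

I'll take nine minutes. This anchoring peaks at 7–10 minutes, with diameters down about 15% at 20 minutes and a third at three hours. I'll have PBS ready for three immediate five-minute washes, then check on about 20 end-on rings that expanded over native diameter equals the gel factor.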